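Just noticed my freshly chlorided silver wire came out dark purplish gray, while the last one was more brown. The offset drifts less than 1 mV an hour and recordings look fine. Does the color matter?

No, the color difference doesn't matter. Silver chloride is white when pure, but light converts a little of it into fine silver particles, so a working coat can look brown, purple or dark gray depending on its thickness and light exposure. Drift below 1 mV an hour shows that yours is doing its job, so keep using it.

Rechloride when you see shiny silver on the part that sits in solution, or when the offset starts jumping or wandering by several millivolts during a recording. Clean the wire, put the end in household bleach for 15 to 30 minutes, and rinse well with distilled water. Lightly fire-polishing the back ends of your capillaries will make the coat last longer, since sharp glass scrapes it at every pipette change.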